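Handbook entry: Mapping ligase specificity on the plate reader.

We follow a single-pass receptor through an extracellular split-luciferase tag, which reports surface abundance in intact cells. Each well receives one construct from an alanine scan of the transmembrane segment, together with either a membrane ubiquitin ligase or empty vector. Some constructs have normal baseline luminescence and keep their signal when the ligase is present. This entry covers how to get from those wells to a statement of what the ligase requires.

Most people would list the bright wells as required residues, but an introduced alanine can hinder downregulation where the original side chain was unnecessary.

1. Exchange the entire hydrophobic stretch for the same number of valines, to remove its features together. Retain anchors, neighboring regions and cytoplasmic lysines.

2. Verify near-normal baseline luminescence, since failed surface delivery makes the test uninformative.

3. Compare ligase-driven signal loss with wild type before claiming anything. Similar loss shows that the replaced side chains are unnecessary and suggests that the alanines interfere. Resistance supports a sequence requirement.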